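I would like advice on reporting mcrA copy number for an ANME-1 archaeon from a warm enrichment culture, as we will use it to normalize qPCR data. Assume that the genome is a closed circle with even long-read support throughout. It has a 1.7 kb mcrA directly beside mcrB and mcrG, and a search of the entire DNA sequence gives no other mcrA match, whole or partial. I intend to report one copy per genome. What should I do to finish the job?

One copy is the right figure. ANME-1 annotations can undercount mcrA in fragmented drafts, where the listed gene is short and flanked by integrases and an unlisted piece lies between mcrBG and a contig end. Your gene is full length and sits with its partners. The closed chromosome leaves no gap in which another copy could lie, and your search of the DNA already covers anything that the annotation might have omitted. You can go straight to the ordinary reporting and assay work.

1. Record the locus. Give the assembly version, coordinates, strand and length of mcrA, along with the locus tags of mcrB and mcrG, so that readers can find the operon.

2. Describe the basis for the count. State that the genome is closed and supported by reads, and give the query, program and thresholds for the genome-wide search.

3. Design primers from this gene, or check your existing pair against it. Screen them against other sequences from the enrichment as well, since any methanogens or other ANME present will carry their own mcrA.

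4. Prepare a dilution series of a quantified standard containing the amplicon. Run it with no-template controls, check amplification efficiency, and test a diluted sample for inhibition.

5. Convert copies per reaction into copies per milliliter of culture. Multiply by any dilution factor and by the ratio of elution volume to template volume, then divide by the culture volume extracted.

6. Divide by one mcrA per genome. Call the result genome equivalents, since an archaeal cell can contain several copies of its chromosome.

There is no need to spend culture on further sequencing or on PCR around the operon. Write that the genome encodes a single full-length mcrA adjacent to mcrBG, and normalize your data with a factor of one.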